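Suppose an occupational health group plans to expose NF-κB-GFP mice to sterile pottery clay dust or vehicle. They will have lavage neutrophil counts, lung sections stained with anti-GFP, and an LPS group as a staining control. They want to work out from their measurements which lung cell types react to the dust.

Staining requires a cell to respond, drive the reporter and accumulate detectable GFP. A blank therefore cannot establish that the first step failed. Particle-exposed lungs can respond without staining even when LPS controls stain, so measure inflammatory transcripts too.

Each qPCR cycle roughly doubles the product, making starting abundance proportional to 2^(−Ct). Subtracting the mean Actb and Hprt Ct from the target Ct corrects for input, giving ΔCt. Subtracting vehicle ΔCt from exposed ΔCt gives ΔΔCt, so induction equals 2^(−ΔΔCt).

Isolate type II cells and macrophages, and identify responders by calculating this within each population for Cxcl1, Cxcl5, Tnf and Il1b.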